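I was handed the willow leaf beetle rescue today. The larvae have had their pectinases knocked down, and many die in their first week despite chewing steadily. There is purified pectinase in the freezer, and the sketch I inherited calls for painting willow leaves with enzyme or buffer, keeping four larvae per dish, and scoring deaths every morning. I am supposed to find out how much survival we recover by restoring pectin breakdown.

If I follow the sketch, I could report a catalytic rescue that is partly just a meal. The dose looks trivial beside the protein in a willow leaf, but that protein sits behind walls these larvae can barely open. Whatever I paint on is freely available, even after boiling.

So I need buffer, active enzyme, boiled enzyme and serum albumin, with equal masses in the three protein groups and one wetting agent throughout. A fifth group will get galacturonic acid, in case the released sugar is nourishing.

The decision that really changes the work is where I expect boiled enzyme to land. If I pencil in 20% survival for buffer and 80% for active enzyme, I should put both protein controls near 50%. That is only an assumption, since the evidence covers one species, plant and dose. I will pilot them if the next hatch allows.

For 80% power at two-sided α = 0.05, I need n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² per group, using the two survival proportions. Treating boiled enzyme as buffer would suggest only seven larvae. Putting it at 50% gives 36, and putting it at 35% or 65% gives about 136 for the narrower gap. Dish mates share conditions, so I multiply by 1 + (m−1)ρ. With four per dish and an assumed correlation of 0.1, that is 1.3. I would care about a 15-point gap, so I will ask for 45 dishes per group.

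Before starting, I must show that boiling destroys the activity, and that untreated enzyme works in the wetting agent and in guts after feeding.

I will fit a Cox model with dish as a random effect. Active against boiled gives me catalysis, and albumin against buffer gives me the protein benefit. Should boiled enzyme outdo albumin, I will check for surviving activity or contaminants. If protein helps and the sugar does not, I can suggest that pectinase works by releasing cell contents, though I will not have measured uptake.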